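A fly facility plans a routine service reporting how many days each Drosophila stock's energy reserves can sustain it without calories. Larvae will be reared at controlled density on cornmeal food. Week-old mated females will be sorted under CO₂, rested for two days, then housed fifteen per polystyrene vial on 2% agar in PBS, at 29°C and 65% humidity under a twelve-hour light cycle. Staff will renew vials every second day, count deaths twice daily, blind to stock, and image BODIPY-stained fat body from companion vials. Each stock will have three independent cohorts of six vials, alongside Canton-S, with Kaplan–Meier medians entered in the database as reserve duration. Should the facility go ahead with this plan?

The database entry assumes that a fly dies when its usable reserves run out, so it matters where those reserves go. Some fat and glycogen will be spent recovering from CO₂, but two days of rest on food should largely restore them. Mated females will also put some into eggs, and 29°C will speed consumption. Both are real demands on the fly, and are acceptable in a figure that applies to mated females at that temperature. Calories from microbes or carcasses should be minor with vials renewed every second day.

The medium is harder to dismiss. PBS is roughly 300 milliosmolar, mostly sodium chloride, and it is the flies' only drink. They continually lose water by evaporation and must excrete the salt they swallow while replacing it. Many stocks may cope, but one with weak Malpighian tubule function or a leaky cuticle could die early from salt and water imbalance. Canton-S cannot correct for a sensitivity that differs between stocks.

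Flies can also die with fuel unspent because they mobilise it poorly or tolerate heat badly. The death count would look the same as for a lean stock that had burned everything. BODIPY imaging helps, but living companions show starting stores or the stores of survivors, rather than what remained at death, and the dye misses glycogen. A short, highly reproducible median could therefore send users looking for a storage defect that does not exist.

I would go ahead with two changes. Make the agar in water, and assay triglyceride and glycogen in freshly dead flies against unstarved companions, entering the median as reserve duration only where stores are largely depleted, and otherwise as starvation survival. I am unsure how many stocks would be affected, but fairly confident that the present plan risks mistaking other causes of death for exhausted reserves.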